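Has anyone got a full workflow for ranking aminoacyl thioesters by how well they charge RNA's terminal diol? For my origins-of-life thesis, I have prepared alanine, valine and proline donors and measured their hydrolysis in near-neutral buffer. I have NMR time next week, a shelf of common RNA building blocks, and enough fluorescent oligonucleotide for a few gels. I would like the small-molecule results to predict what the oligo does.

What matters most is screening on a nucleoside with no phosphate and no protecting groups. Adenosine works well.

A 5′-nucleotide seems more realistic, yet AMP, ADP and ATP are all poor acceptors here and can hide working donors. The inferred cause is that more negative charge pushes up the diol's pKa. In your oligo, the neighbouring phosphate is a diester with just one charge, and such compounds react about as well as nucleosides. Don't count on phosphate relaying the acyl group, or worry about the exposed 5′-OH, which hardly competes. Don't simplify to glycerol either, as it is unreactive.

**Start with the NMR tubes.** Each gets about 20 mM adenosine, 200 mM thioester and 0.5–1 M MES at pH 6.5, kept at room temperature. If solid remains, cut adenosine to 2 mM. The donor needs its amine free. Resist speeding things up at pH 8–9, where you get less ester, poorer selectivity and faster hydrolysis.

**Monitor for a full day at minimum.** Integrate H1′ and take (2′-ester + 3′-ester + bis-ester)/(every nucleoside species, including unreacted). A simple alanine donor should land near 20–25%.

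**Add controls.** The 2′-deoxy and 2′,3′-dideoxy nucleosides should give traces at most. Labs have had mixed results with this model, so measure AMP too and see how large its handicap is for you.

**Then move to the oligo.** Anneal it to its complement, or internal 2′-hydroxyls will add to your apparent end charging. Keep the denaturing gel cold and close to pH 5 so the esters survive. A duplex with the fluorescent strand ending in 3′-phosphate should stay essentially unmodified.

Trust broad differences more than narrow ones, and expect overhangs or catalytic folds to move the yields. Enzymes, organic solvents and highly activated donors call for a fresh comparison of nucleoside, monoester and diester with short RNA.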